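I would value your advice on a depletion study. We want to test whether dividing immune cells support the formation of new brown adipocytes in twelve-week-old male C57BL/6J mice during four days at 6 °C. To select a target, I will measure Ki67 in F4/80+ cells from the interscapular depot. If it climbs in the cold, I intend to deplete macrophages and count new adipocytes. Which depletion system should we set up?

Your reading will pool every cycling cell that stains for F4/80, so it cannot select a cell type. At this time point, brown fat gains macrophages, but immune proliferation transcripts sit mostly in dendritic cells, including monocyte-derived ones expressing the F4/80 gene. Depleting macrophages could therefore miss the dividing population. First run single-cell RNA sequencing, separate dendritic clusters (Cd209a, or high Irf8 and Naaa) from macrophages (Folr2 and Mrc1, or Trem2 and Gpnmb), and locate Mki67 and Birc5. Expect dendritic cells to dominate, and build the depletion around whichever population proves to be cycling.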